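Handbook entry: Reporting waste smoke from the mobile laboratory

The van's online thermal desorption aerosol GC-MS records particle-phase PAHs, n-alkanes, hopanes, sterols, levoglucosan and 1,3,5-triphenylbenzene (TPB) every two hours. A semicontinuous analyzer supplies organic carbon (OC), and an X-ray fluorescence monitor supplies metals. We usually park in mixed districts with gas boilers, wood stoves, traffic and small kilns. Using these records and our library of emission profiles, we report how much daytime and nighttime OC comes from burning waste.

1. Put gas combustion in the base chemical mass balance wherever gas is burned. This is the essential step. Its exhaust can be so rich in PAHs that another source needs far more carbon to explain the same compounds. Dropping a gas source worth a percent or two of OC can raise waste burning by about half.

2. Screen other minor sources by marker share, since OC share hides their influence. For each marker, multiply the source's OC by its marker-to-OC ratio and divide by the measured concentration. Omission is reasonable when every share is small.

3. Fit TPB with PAHs and both odd and even n-alkanes, then read the modified pseudo-inverse normalized matrix. It shows which compounds control the waste estimate. Benzo[ghi]perylene and the C30 and C32 alkanes can pull against TPB, whichever instrument measured them.

4. Check collinearity, because brick kilns and biomass fires can be indistinguishable. If you remove kilns, record that their carbon may be unapportioned or credited elsewhere.

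5. Repeat the run with only gas removed, and compare all sources. Choose using local fuels and marker residuals alongside R² and χ², since those two statistics may barely respond. Overpredicted TPB suggests that waste has absorbed another source. A smaller unapportioned remainder can come from that same error.

6. Exchange waste and biomass profiles one at a time, because fuel and burning conditions alter marker ratios. A smoldering profile can nearly double waste OC, and biomass OC can move severalfold or more. Match local fuels, treating stigmastanol as evidence of dung.

7. Plot log TPB against log fine-particle antimony for an independent, qualitative check. Expect only moderate correlation.

8. Report the base value and sensitivity range for each deployment. The sizes above rest on limited evidence without known true contributions, so never use them as correction factors.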